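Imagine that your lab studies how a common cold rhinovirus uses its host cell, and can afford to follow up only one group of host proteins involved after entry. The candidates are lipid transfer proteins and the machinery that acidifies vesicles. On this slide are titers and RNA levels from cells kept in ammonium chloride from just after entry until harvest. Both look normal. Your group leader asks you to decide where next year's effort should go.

Crossing acidification off the list would stake a year on this slide, so consider what it shows. It shows normal yield under one schedule. Give the same dose for the first time while the virus is multiplying exponentially, and titer, RNA and new capsids may fall steeply. Perhaps cells adapt when they have hours to do so, or perhaps the sudden shift is itself harmful. We don't know, and the evidence is too limited to say how many viruses behave this way. You can, however, find out for yours.

First, follow one synchronized round of infection and find the exponential stretch. Now comes the part to underline: give different dishes different starting times. Use the end of adsorption, a point before that stretch, its middle, its end and the plateau. Crowd the times together, because a sixth of a cycle can separate strong inhibition from none.

Handle controls identically, harvest at one time, and work out log10(treated/control) for titer and RNA. Keep a sample from each moment of addition, so you can tell a halt from a loss. Rhinovirus entry can itself be acid sensitive, so isolate that effect with cold binding, brief warming in drug and washout.

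Then ask whether pH is responsible. Measure it in vesicles after both lengthy and sudden treatment, and see whether timed bafilomycin gives the same pattern. At a vulnerable time, use gradients for empty and full capsids, gels for maturation cleavage, and double-stranded RNA staining for replication sites. Check translation and run a replication inhibitor alongside, since missing capsids need not mean faulty assembly.

Now you can allocate the year. A window after entry that survives these checks keeps acidification in contention. No effect at any later start, with neutralization verified, justifies turning to the lipid transfer proteins.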